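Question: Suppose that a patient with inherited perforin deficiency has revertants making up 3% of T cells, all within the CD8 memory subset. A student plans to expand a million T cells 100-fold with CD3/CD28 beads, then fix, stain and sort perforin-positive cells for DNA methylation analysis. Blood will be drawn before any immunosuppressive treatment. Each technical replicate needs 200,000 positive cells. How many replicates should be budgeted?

Model answer: Drug suppression of growth is no concern, because sampling precedes treatment.

The tempting calculation, giving fifteen replicates, applies a whole culture's growth to one small part of it. Total counts reflect the majority, and can rise splendidly while a minority never divides.

Here the deficient majority doesn't need perforin to proliferate, and the revertants' capacity is unknown. Memory revertants in LFA-1 deficiency can fail to respond to this stimulus and virtually disappear from lines. That justifies only suspicion in another disease, but the same behaviour would leave at most 30,000 positives, too few for one replicate.

No number should be fixed before a pilot. Run a division-dye assay with counts, gating positives and negatives separately beside matching healthy memory cells, to estimate the revertants' own fold expansion, R. Budget for 30,000 × R cells, less sorting losses. Meanwhile, reserve uncultured cells. If R is near or below one, use those in a low-input assay, since removing competitors is unlikely to restore growth.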